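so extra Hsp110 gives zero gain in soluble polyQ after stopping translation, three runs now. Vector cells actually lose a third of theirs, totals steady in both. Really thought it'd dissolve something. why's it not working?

It may well be working. Vector cells lose a third of their soluble polyQ with no change in total, so aggregates keep capturing it during the chase. Any release has to offset that loss before you see a gain, so a flat signal could hide substantial disaggregation. What you can't yet say is whether it does.

There are three likely explanations:

1. Hsp110 is releasing some protein, but reaggregation cancels the gain. It is a nucleotide exchange factor and needs Hsp70 and a J protein for disaggregation, so try adding DNAJB1 (Sis1 in yeast). Titrate Hsp110 downward too, since an excess can inhibit the Hsp70 cycle.
2. It is blocking further aggregation, either directly or through Hsp70. Keeping polyQ soluble is much easier than pulling it out of amyloid. If so, the useful change is to measure protection as your endpoint.
3. The aggregates are too mature to give up much. Try a shorter expression pulse or a shorter repeat, and start the chase soon after inclusions appear.

First compare the time zero soluble fractions on your existing blots. If Hsp110 was present throughout, those cells may start with fewer seeds, which alone could explain the slower loss. Inducing it after aggregates form, a few hours before stopping translation, reduces that problem.

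The quickest next experiment is vector, Hsp110, J protein and both, sampled at zero and three later times, with a filter trap alongside the soluble blot. Falling insoluble signal with rising soluble and steady total supports disaggregation. If both pools stay flat, protection and balanced exchange remain possible. In yeast, repeat the vector and Hsp110 chases with and without 3 mM guanidine hydrochloride to inhibit Hsp104. If the decline returns in Hsp110 cells with little change in vector, that favors release, though this logic comes from Sup35 prions and would miss release that bypasses Hsp104. For a direct test in any cell type, photoconvert a Dendra2 or mEos tagged inclusion and see whether marked protein leaves faster with Hsp110. Include heat-aggregated luciferase in parallel cells to confirm that disaggregation works under your translation block.

If nothing comes out, you still have a reproducible result: Hsp110 maintains soluble polyQ. Plot each run's after/before ratio against its matched vector control, because that is the comparison that shows the effect.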